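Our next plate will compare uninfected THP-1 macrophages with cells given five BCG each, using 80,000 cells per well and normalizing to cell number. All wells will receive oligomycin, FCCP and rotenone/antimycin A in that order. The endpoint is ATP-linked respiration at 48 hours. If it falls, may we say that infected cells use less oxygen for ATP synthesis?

A run that finishes by measuring background can mislead if earlier treatments change it, because the error passes into every value that depends on the subtraction. At your bacterial load, FCCP followed by rotenone/antimycin A can drive the final rate above baseline, probably through an oxidative burst. Basal respiration and proton leak would therefore need a background from FCCP-free wells.

Your endpoint, however, is the difference between two readings taken before FCCP goes in. The final rate never enters it, however high it climbs. So yes, a reproducible fall would support your statement. Keep the layout, and calculate the last baseline rate minus the oligomycin minimum for each well.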